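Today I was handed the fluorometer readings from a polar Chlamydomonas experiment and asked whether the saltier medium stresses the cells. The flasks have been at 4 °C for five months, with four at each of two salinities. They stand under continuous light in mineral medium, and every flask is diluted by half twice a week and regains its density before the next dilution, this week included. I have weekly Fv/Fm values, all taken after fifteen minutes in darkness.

Five months in the cold makes me stop and think about what Fv/Fm can tell me. When algae sit through long storage or darkness, whatever photosystem II still fluoresces can give a respectable ratio even though electron transport has become undetectable. If these cells had been sitting idle, I would want a rapid light curve before calling them active or comparing treatments.

But these cultures double between dilutions, and their medium offers no organic food. They can only keep doing that by photosynthesising. This holds for every flask through to the latest reading, so I am looking at continually renewed, working cells. Fv/Fm can do its ordinary job as a stress indicator, and I need no further measurement to answer the question.

I will plot each flask's values over time and compare the salinities, treating flasks as replicates and weeks as repeated measurements. I will report the difference with its confidence interval. A consistently lower ratio in the saltier medium would indicate greater stress on photosystem II.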